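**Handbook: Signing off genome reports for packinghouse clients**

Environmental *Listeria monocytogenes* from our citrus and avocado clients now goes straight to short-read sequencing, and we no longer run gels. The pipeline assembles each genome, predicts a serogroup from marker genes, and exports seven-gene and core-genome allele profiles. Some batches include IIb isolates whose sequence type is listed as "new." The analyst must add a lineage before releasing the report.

A quick conversion of IIb to lineage I could mislabel lineage III isolates, which can be numerous in packinghouses. The software looks for ORF2819 just as the PCR does, and both lineages can carry it.

1. **Hold new types as "lineage unconfirmed."** Neither novelty nor serogroup proves ancestry. Established types keep their known lineage.
2. **Find the nearest seven-gene profile.** Sharing six alleles with a member of an established clonal complex normally settles the lineage. More distant profiles need placement.
3. **Build a neighbor-joining tree from core-genome allele differences, with references from all four lineages.** This is the decisive step, because it measures relatedness across the genome. Rerunning the marker search would simply repeat the call.
4. **Accept only clear clustering with a reference lineage.** Ambiguous placements stay unconfirmed, since they cannot support a label.
5. **Report the tree's lineage and the predicted serogroup separately, without a serotype.** This keeps conflicts visible and lets us count them, which matters because their general frequency is unknown.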